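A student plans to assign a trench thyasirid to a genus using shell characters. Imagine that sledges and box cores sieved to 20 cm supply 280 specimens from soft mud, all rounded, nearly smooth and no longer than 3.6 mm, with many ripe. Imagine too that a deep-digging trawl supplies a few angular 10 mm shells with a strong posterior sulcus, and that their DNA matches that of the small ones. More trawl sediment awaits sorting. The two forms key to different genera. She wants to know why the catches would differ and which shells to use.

**1. Why would 280 specimens include no large ones?**

With thyasirids in soft trench sediment, cores and sledges can catch small individuals in abundance while missing large ones. The reason is unsettled. Large animals may sit below the layer that is collected and sieved, or they may be so sparse or patchy that a trawl's track matters more than its digging. Support for the trawl's superiority is itself limited. Whatever the explanation, repeating samples that share a bias preserves that bias.

**2. Why not choose the genus from the small shells, given that they are ripe?**

Their gonads show that the species can reproduce at that length, but a bivalve can go on growing afterwards. Small thyasirids can be less angular, and their lunule, posterior sulcus and commarginal undulations can be fainter. A key that relies on those features can therefore send small shells to the wrong genus, or make two sizes look like two species.

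**3. What should she do before making the assignment?**

Above all, she should sort the remaining trawl sediment and compare the biggest shells from each gear, including any labelled as related species. She can try prodissoconch characters or DNA on each new candidate. She should then measure a size series to 0.1 mm and write separate descriptions of small and large shells, which is a workable record of how the characters change. Her account should specify the gear and the 20 cm sieving depth, and distinguish the size of ripe animals from the largest size seen.

If she lacked suitable trawl material, she could try sieving the deeper part of a few upcoming cores separately, though an empty result would not exclude rare or patchy large animals. Here she already has large shells linked by DNA. She should revise the diagnosis to cover both forms and choose the genus from the whole series, including the characters of the 10 mm shells.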